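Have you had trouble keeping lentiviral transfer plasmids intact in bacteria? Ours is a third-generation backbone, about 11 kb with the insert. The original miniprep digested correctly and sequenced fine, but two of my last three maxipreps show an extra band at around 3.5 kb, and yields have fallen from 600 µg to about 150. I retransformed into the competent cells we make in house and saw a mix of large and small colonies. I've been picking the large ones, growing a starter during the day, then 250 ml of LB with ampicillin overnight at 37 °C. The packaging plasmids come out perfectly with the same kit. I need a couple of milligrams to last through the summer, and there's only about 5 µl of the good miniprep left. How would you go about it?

This looks like recombination between the LTRs, leaving a small plasmid that outgrows yours. The large colonies are probably the deleted ones.

Transform 1 µl of a tenfold dilution of the good miniprep into commercial NEB Stable or Stbl3, and grow everything at 30 °C, ideally with 100 µg/ml carbenicillin. Pick six small colonies, digest minipreps, and freeze glycerol stocks of intact clones immediately.

Inoculate four to six 250 ml cultures from a fresh, verified starter and harvest before saturation, usually around 20 hours. Digest a miniprep from each flask before committing maxi columns, and include the endonuclease removal wash for Stbl3. Confirm the pooled DNA by whole-plasmid sequencing.

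If deletions persist, try the other strain or outsource the prep. Don't retransform from the mixed maxipreps.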